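Dear Imogen,

A factor that matters only under challenge looks useless when the test is too gentle. Related dairy bacteria can differ in how readily they digest themselves, yet in plain buffer at 30 °C they may all barely break down. Warm the buffer to 37 °C, and a difference between strains can emerge.

Likewise, cells depleted of the export protein SEC23A deliver small amounts of cargo to their surface almost normally, probably because a related protein copes. They fall clearly behind when cargo is plentiful. Both easy tests invite a false negative.

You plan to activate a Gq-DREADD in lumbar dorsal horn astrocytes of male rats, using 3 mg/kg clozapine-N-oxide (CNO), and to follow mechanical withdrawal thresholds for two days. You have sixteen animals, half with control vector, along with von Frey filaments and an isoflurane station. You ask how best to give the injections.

Your choice decides what else the system experiences while you perturb it, and stripping that away can hide a real ability. The counterpart of warmth or cargo here is ordinary touch and movement. Isoflurane would largely remove it, and you might conclude that these astrocytes cannot cause hypersensitivity.

Neither example predicts the next part. Input during the first minutes of activation appears to set the direction: nociceptive synapses strengthen with it and weaken without it. Anesthesia for dosing can therefore abolish hypersensitivity even in a rat fully awake at testing. Habituate your rats, inject them intraperitoneally while awake, and release them at once. Handle them all alike, record their activity for at least 15 minutes, and test at 1.5, 4.5, 24 and 48 hours.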